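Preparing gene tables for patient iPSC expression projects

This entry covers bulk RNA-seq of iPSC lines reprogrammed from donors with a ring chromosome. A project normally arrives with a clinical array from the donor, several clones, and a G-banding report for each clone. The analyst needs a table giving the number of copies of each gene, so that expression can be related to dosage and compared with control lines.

The chromosome's circular shape is what matters here. Rings can tangle and break during division, so neither the donor array nor a ring in every metaphase establishes what a clone now contains.

1. Split one early-passage harvest of every clone between DNA and RNA. This is the essential step, because content can differ between siblings and between consecutive passages.
2. Compare a SNP copy-number array of that DNA with the donor profile to locate new losses and gains.
3. Compute C = 2 × 2^L from each segment's log2 ratio L. Calibrate against known regions, because arrays are noisy and compress signals.
4. Record one or two copies only when C agrees within noise. Keep intermediate values continuous or exclude them, since they suggest mixed populations. Flag gains separately.
5. Inspect heterozygosity and the other chromosomes, because a duplicated normal homologue can replace the ring and trisomies can emerge.
6. Resolve conflicts with banding in favour of the matched array, which samples the whole culture.

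Evidence is too limited to predict which rings will persist, so test every line.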